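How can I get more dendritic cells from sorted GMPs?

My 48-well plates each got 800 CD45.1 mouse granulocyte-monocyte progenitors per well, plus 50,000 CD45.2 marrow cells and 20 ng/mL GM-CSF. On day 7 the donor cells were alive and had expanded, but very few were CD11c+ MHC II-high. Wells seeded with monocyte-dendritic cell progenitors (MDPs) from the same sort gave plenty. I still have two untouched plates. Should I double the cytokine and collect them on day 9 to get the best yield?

Best answer: Keep those plates going into the third week. Your result is what healthy GMP cultures look like at this age. MDPs give their peak of dendritic cells by about day 7, but GMPs do so only after the second week, so day 9 is still far too soon. Although GMPs are committed progenitors, they appear to go through several intermediates first.

Doubling the cytokine is unlikely to speed this up. Above roughly 10 ng/mL, extra GM-CSF reportedly alters yield without altering timing. Seeding more cells does not remove the lag either.

Exchange half the medium for fresh GM-CSF medium every three to four days and aim for days 16–21. That estimate traces to a single laboratory, so sacrifice replicate wells on days 14, 17 and 21. Multiply the live count by the CD45.1 fraction and then by the dendritic cell fraction within that gate. Use the day with the largest number for future harvests.

Collect by gentle pipetting and sort live CD45.1+ CD11c+ MHC II-high cells. Most should be CD32b-positive, provided your CD16/32 block does not mask the stain.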